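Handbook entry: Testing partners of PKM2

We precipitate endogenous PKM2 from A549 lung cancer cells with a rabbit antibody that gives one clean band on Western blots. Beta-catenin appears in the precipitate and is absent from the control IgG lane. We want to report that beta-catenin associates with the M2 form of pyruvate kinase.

An antibody that is selective on denatured protein can still capture PKM1 in native lysate, bringing PKM1's partners along. IgG cannot reveal this.

1. Compare the antibody's target region between isoforms, because even their alternative exons are similar. Obtain a selective PKM1 detection antibody.
2. Probe input, IgG and IP lanes for beta-catenin, PKM2 and PKM1. Use duplicate membranes because the isoforms migrate together.
3. Include PKM1 even when its input lane looks blank, since precipitation concentrates it.
4. Repeat the pulldown identically in cells lacking only PKM2. This is the deciding control, because PKM1 in wild-type precipitates could reflect mixed oligomers. Knockdown leaves some bait behind.
5. Compare PKM1 in both inputs, since knockout can raise it and exaggerate cross-capture.

If PKM1 and beta-catenin vanish from the knockout IP but remain in its input, recovery depends on PKM2. If both persist above IgG, the antibody cross-reacts. PKM2 may still be a partner, but report the isoform as unresolved until you repeat with an antibody validated by knockout IP.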